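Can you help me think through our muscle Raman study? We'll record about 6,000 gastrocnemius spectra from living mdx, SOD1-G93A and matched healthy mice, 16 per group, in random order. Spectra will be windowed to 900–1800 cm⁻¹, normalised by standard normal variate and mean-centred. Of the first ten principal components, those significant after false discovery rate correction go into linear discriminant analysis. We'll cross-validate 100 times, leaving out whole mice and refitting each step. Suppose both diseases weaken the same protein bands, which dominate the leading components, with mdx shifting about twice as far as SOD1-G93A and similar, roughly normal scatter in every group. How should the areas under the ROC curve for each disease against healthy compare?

I start with separation relative to scatter, since that determines the ROC curve. For roughly normal groups with equal variance, the area is Φ(d/√2), where d is the mean separation in standard deviations along the discriminant. With the same bands changing and similar scatter, mdx should have about twice the d of SOD1-G93A. As rough illustrations, separations of 0.5 and 1 give areas of 0.64 and 0.76, separations of 1 and 2 give 0.76 and 0.92, and separations of 2 and 4 give 0.92 and nearly 1.

Could the processing erase that advantage? Standard normal variate scaling removes overall intensity, so it would hide uniform dimming of the entire spectrum. Selected protein bands weakening changes the shape, however, and that survives. These bands also dominate the leading components, so keeping ten should retain the signal. The significance filter might occasionally drop a useful component for the weaker disease, but that would tend to widen the gap.

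I also wonder whether the measure runs out of room. If SOD1-G93A were already separated by three standard deviations, its area would be about 0.98 and both results would look nearly perfect. Nothing given implies that, and it would compress the difference without reversing it. Although there are roughly a hundred spectra per mouse, precision depends mainly on the 16 animals per group, leaving uncertainty of perhaps 0.05 to 0.1 for mid-range mouse-level areas. Leaving out whole mice and refitting every step prevents leakage, though 100 repeats do not add independent animals.

I therefore expect mdx against healthy to give the higher area, with SOD1-G93A lower but above chance. The area will not double, and the absolute values depend on the actual shift relative to scatter. If SOD1-G93A gives about 0.75, I would expect roughly 0.9 for mdx.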